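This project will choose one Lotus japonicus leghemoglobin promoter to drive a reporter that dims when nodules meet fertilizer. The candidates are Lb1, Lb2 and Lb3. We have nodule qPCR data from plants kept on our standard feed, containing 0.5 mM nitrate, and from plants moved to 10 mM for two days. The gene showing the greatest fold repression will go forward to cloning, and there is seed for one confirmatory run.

The ranking will use a new, nitrate-free baseline. Although 0.5 mM permits nodulation, two days of it can remove roughly one-third to two-thirds of these transcripts. The most sensitive gene loses most, so our existing ratios could penalize the best candidate.

We will raise inoculated plants without nitrogen for four weeks, assigning them for the last two days to 0, 0.5 or 10 mM KNO₃, or 10 mM KCl. All will be harvested together. Each gene will have its own assay, with untranslated-region primers separating Lb1 from Lb2. Efficiency-corrected quantities will be normalized to the geometric mean of two stable references.

Provided KCl resembles the untreated group, candidates will be ranked by expression at 0 mM divided by expression at 10 mM. We will also calculate f = 1 − (expression at 0.5 mM / expression at 0 mM), since a low-nitrate baseline multiplies each gene's fold repression by (1 − f).

We will not rescale the old data, because continuous exposure may act differently. The chosen reporter will need its own validation.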